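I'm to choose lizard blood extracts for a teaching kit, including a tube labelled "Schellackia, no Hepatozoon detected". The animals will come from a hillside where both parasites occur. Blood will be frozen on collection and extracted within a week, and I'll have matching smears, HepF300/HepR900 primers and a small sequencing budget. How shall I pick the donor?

Degraded DNA is the obvious concern, but prompt freezing and extraction should take care of it.

What bothers me is that the label promises an absence, and I'm tempted to base it on one reaction. Methods that copy or capture mixtures can consistently neglect a member, even a plentiful one. I remember that the first nCounter microRNA panel can miss the dominant microRNA in induced neurons, for reasons still unknown, while quantitative PCR finds it.

My neglected member would be Hepatozoon. I wouldn't have deduced that, since the primers were made for it, but they are known to prefer eimeriorinids such as Schellackia in mixed infections. The cleanest Schellackia trace could come from a co-infected lizard, and I'd be handing out a mislabelled control.

So that trace only nominates a donor, with Hepatozoon still undetermined. I'll reject candidates whose smears show gamonts, then test the rest with hemogregarine-specific HEMO primers alongside a known positive. Blank smears won't suffice, because they miss light infections. Only an extract negative in that second PCR gets the label.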